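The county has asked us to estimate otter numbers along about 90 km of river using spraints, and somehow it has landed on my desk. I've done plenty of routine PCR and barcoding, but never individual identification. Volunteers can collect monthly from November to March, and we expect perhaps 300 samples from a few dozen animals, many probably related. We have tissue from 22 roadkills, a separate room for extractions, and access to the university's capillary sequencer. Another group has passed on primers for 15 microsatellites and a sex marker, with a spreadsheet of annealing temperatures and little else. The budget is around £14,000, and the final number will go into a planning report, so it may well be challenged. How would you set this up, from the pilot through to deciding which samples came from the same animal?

I would use about ten microsatellites plus the sex marker, with replicated PCRs and matching rules written down beforehand. Genotyping errors create extra otters, so that is where a challenge will come.

Test all 15 loci on the roadkills, checking the sex marker against known sexes. Keep variable, cleanly scored loci, preferably under 200 bp, in two multiplexes. Aim for a sibling probability of identity below 0.01, calculated in GenAlEx. That calculation assumes independent loci, and yours may never have been mapped, so first BLAST the primers against the otter genome and keep one marker from any overlapping or closely linked pair. Keep tissue DNA and PCR products out of the spraint room.

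Next, pilot 30 to 40 fresh spraints to measure success, dropout, false alleles and cost. Have volunteers collect early in the morning, favouring anal jelly, with fresh gloves, coordinates and dates. Clearing or marking old spraints the day before helps ensure freshness. Store samples in ethanol at −20 °C and extract with a stool kit, including blanks in every batch. Start with 2 µl of extract in 10 µl multiplex reactions with BSA, for about 40 cycles.

Expect perhaps only 30 to 50% to work. Screen everything twice with one multiplex, drop poor samples, and run the rest at least three times. Accept heterozygotes when each allele appears twice and homozygotes after three concordant results, going up to seven or eight replicates when doubtful or if pilot dropout is high. Provisionally allow £2,000 for the pilot, £2,500 for collection and extraction, and £7,000 for genotyping, with the rest in reserve.

Match consensus profiles in allelematch, requiring enough shared loci to meet your sibling threshold. Retype pairs differing at one or two loci and any genotype seen only once, re-extracting where possible. Merge profiles only where dropout plausibly explains the difference, and leave ambiguous samples unassigned.

Report the minimum number identified, your error rates, and a spatial capture-recapture estimate with its interval. Involve a statistician before collection, since otters will come and go over five months, and have volunteers log every search, including empty ones.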